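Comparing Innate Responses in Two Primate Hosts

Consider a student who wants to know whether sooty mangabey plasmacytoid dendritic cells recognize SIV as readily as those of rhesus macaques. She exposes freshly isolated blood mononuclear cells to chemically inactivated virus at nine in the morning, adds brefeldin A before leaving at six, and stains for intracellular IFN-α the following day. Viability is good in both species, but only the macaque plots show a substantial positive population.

The nine hours before brefeldin A are the critical detail. Inactivated SIV induces IFN-α strongly within two hours, and expression declines sooner in mangabeys than in macaques. Since secreted cytokine cannot be stained, cells that responded briefly can resemble cells that never responded. She should repeat the experiment with brefeldin A at 10 µg/mL two hours after stimulation in both species, harvesting at 18 hours. She should also keep processing blood immediately. Even short delays may blunt mangabey responses, a tentative effect she can check by holding back part of a draw.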